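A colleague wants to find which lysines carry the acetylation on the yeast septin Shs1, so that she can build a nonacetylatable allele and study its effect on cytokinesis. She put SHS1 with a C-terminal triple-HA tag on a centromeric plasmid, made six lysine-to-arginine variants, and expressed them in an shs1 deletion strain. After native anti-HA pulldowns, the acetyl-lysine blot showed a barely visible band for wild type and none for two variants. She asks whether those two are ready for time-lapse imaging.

First rebuild the series with untagged Shs1, and recover it through Cdc11-GFP, its partner in the septin complex. A C-terminal tag can suppress the acetylation she is trying to map. GFP greatly weakens the Shs1 signal, and even the 3 kDa triple-HA tag appears to do so. With wild type already near the detection limit, a blank mutant lane says little. Healthy cells and assembled septin rings would not show that acetylation is intact.

The repeat should go as follows.

1. Express untagged wild type and each variant in a CDC11-GFP strain lacking SHS1. This bait recovers Shs1 well and migrates away from it.
2. Include an empty vector, whose lane should lack the Shs1 band.
3. Purify natively, washing in 300 mM sodium acetate with 0.5% NP-40 to keep the complex together.
4. Divide each eluate between a silver stain and blots. Use 7.5% gels, and check that Shs1 separates from Cdc3.
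5. Probe with two independent anti-acetyl-lysine antibodies, since they recognize different sites. A blank Cdc11-GFP band is inconclusive.
6. Divide the acetyl signal at Shs1 by the amount of Shs1 recovered, and compare each variant with wild type.

Only then should she choose alleles for imaging. Removing lysines identified by mass spectrometry may leave the blot unchanged, so each allele needs testing. Truncations also need care, because the Shs1 tail seems to be required for acetylation elsewhere in the protein.

The evidence for tag interference is unquantified and limited to this protein, and poor recovery may contribute to the HA effect. She can check her construct by purifying tagged and untagged Shs1 through Cdc11-GFP and comparing their normalized signals. Any fluorescent Shs1 fusion intended for the movies needs the same check.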